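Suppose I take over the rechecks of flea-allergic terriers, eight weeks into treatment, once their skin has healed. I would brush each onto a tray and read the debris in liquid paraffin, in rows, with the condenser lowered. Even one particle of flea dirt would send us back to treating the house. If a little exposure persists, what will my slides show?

I would be hunting the last remnant of something among much else of similar size. Remnants like that probably slip past the eye unless something makes them conspicuous. After eight weeks, mine could be a lone fleck of dried blood lost in dandruff. Quite a few slides will look clear despite continuing exposure, and I would wrongly tell those owners that the house is fine.

Magnification is no reason to abandon wet blotting paper, which reveals light contamination in more dogs, probably because the blood dissolves into a broad ring. So only half of each dry sample will go into paraffin. I'll sprinkle the remainder on white paper, give it three drops of water and ten minutes to dry, then knock the debris off from behind. A single reddish ring there, or a typical particle on the slide, will be enough to treat the house again.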